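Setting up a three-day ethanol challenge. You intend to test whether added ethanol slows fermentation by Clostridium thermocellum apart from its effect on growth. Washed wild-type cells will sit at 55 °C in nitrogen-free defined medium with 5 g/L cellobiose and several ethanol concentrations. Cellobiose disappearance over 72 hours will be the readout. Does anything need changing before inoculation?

Change how you stop growth. Without nitrogen, even your ethanol-free control will quit fermenting after about a day with around half its sugar unused, so the endpoint will confuse starvation with ethanol inhibition. Cells limited for sulfur stop growing and go on fermenting, although the advice to prefer them is not based on a side-by-side test.

Put the urea back, leave out sodium sulfate, and lower cysteine tenfold to 0.01 g/L. Add no sulfide, and deoxygenate thoroughly because little reductant remains. Wash growing cells anaerobically and inoculate at an OD600 of 0.6 to 0.7, alongside complete-medium and sugar-free controls. Begin the challenge when the OD levels off, after about one doubling.

Change the readout as well. Cells release glucose, especially at 55 °C and with added ethanol, so cellobiose disappearance overstates fermentation. Measure both sugars and calculate, in moles:

Fermented cellobiose = cellobiose consumed − (glucose released ÷ 2).

Expect substantial lactate and rapidly declining rates at this temperature. Compare each ethanol dose with the control over the same interval, and report the results as those of sulfur-limited cells.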